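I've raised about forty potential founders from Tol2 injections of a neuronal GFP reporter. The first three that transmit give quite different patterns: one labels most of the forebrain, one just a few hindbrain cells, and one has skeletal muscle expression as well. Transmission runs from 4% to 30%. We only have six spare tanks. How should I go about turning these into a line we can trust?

Keep screening, then raise F1s from three independent founders that match the expected pattern. Variation like this is normal with Tol2 because insertions respond to nearby enhancers and silencing. Transmission of 4% to 30% reflects germline mosaicism and says little about the eventual line's quality.

Your forebrain founder is a candidate if the gene is expressed there. The hindbrain one may be partly silenced or trapping an enhancer. The muscle signal is probably ectopic, although it could come from a second insertion that will segregate away.

- Outcross the remaining fish and screen about 100 embryos each, at 1 to 2 dpf and your experimental age. A pattern that recurs across founders probably reflects the construct.
- Compare candidates with an in situ or antibody for the endogenous gene. HCR with GFP lets you check overlap cell by cell.
- Use three tanks for 20 to 30 positive F1s per chosen founder, selecting one pattern per tank. Use one for the best founders, and free the other two for F2s as screening finishes.
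- Outcross F1 adults individually, since siblings can carry different insertions. About 50% positive offspring with a uniform pattern suggests one locus, while 75% suggests two. If there are several, outcross again.
- Found each line from a single F1, give it its own allele designation, and confirm that the pattern holds through F3. Keep two independent lines so you can repeat key results in both.

Allow six to nine months. You can run pilot experiments on F1 larvae meanwhile, but choose for accuracy over brightness, as the brightest often carry multiple copies. Maintain the lines by outcrossing, and freeze sperm early to save tanks.

If no pattern recurs or matches, the construct probably lacks regulatory elements, and a larger fragment, BAC or knock-in is the better route. An unexpected but stable pattern can still be useful once you've identified the cells.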